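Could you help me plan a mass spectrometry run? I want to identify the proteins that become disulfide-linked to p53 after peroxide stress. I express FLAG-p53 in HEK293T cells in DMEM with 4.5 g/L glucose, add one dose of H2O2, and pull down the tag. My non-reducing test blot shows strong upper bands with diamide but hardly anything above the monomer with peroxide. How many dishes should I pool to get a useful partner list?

Move the cells to low-glucose DMEM for both growth and treatment before you scale up. At your present glucose level, a peroxide bolus leaves almost no p53 complexes, so pooling dishes would mostly give you more monomer and background binders. After low-glucose culture, the yield can approach what you see with diamide. The likely reason is that glucose supplies the NADPH that thioredoxin and glutathione systems use to undo disulfides. A last-minute swap into PBS will not bring the complexes back.

First, set up small cultures in DMEM containing 1 g/L glucose, 10% fetal bovine serum and 2 mM glutamine. There is no established adaptation period, so try both overnight and several days. Carry your current medium alongside, with untreated dishes in each. The glucose effect has only limited blot support, from tagged p53 in this cell line, so confirm it before booking instrument time.

Next, titrate H2O2 in the medium each culture grew in, and harvest early. Keep diamide at about 200 µM as your benchmark. Its complexes peak near 15 minutes and are mostly gone within an hour.

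At harvest, incubate the intact cells in PBS with 100 mM N-ethylmaleimide for five minutes at 37°C, then lyse in buffer containing 100 mM iodoacetamide. Pull down FLAG, elute without reductant, and blot reduced and unreduced portions. You want distinct upper bands that return to monomer on reduction.

If only diamide works, check phosphorylated CHK2 to see whether the peroxide reached the cells. You could then try continuous delivery with glucose oxidase, expecting less signal than with diamide. Auranofin, which inhibits thioredoxin reductase, also reveals complexes, but its pattern differs from diamide's, so do not assume that partners are shared across treatments.

Finally, scale up the best condition. Submit an untreated low-glucose sample too, so that partners gained through glucose limitation are not credited to peroxide.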